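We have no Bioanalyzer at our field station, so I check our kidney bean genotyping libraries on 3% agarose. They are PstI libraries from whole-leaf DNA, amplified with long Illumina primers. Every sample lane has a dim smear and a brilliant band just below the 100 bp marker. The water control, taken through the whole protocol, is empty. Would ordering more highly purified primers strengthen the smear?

The empty water lane suggests that your band needs plant DNA, so cleaner primers are unlikely to help. In bean PstI libraries, this roughly 90 bp product most likely comes from mitochondria, apparently because the primers bind their DNA imperfectly.

Wash ground leaf in buffer with 0.5% Triton X-100 to release organelle DNA, then recover nuclei for extraction at 200 g for 10 minutes. Combine annealing and extension into one 20-second step at 72°C. Load old and new reactions side by side, before any cleanup. The band should fade while the smear persists.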